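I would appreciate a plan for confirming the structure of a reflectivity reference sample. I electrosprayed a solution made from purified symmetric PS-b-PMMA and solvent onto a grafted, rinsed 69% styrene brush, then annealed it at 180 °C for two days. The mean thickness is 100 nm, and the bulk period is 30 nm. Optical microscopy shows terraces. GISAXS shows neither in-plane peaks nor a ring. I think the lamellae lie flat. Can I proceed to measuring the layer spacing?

The deciding detail is that the copolymer is the only solid in your spray solution. The ordinary brush rules therefore apply, and flat lamellae are the right expectation.

Those rules can fail when roughly half a film consists of homopolymers near 1 kg/mol. Such chains probably seek the substrate, and lamellae then tend to stand upright on a brush like yours because that gives both homopolymers access. You have no such chains to accommodate. Neat lamellae need about 55–60% styrene for neutrality, so your 69% brush prefers PS and promotes layers parallel to the wafer.

Go ahead with the standard measurements.

1. Measure terrace steps by AFM. Parallel lamellae form islands or holes when the thickness does not fit the preferred stack, and the steps should be about one period, here 30 nm.
2. Scratch the film and measure absolute terrace heights. With PS at both interfaces, expect whole multiples of the period, probably near 90 and 120 nm. Half-integer multiples would mean different blocks wet the two interfaces.
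3. Read your GISAXS in the usual way. Vertical lamellae would give in-plane peaks starting near 2π/30 nm = 0.21 nm⁻¹, and randomly oriented grains would give a ring. Flat layers scatter along the specular direction, where the beamstop can hide them.
4. Collect specular reflectivity. Correct for refraction and obtain the period from L = 2π/Δq, where Δq separates consecutive Bragg orders. Do not confuse these with the finer fringes from total thickness. PS and PMMA have weak X-ray contrast, so fitting a layer model that includes both terrace heights may work better.
5. Compare the fitted period with the AFM step height.

If they agree, report parallel lamellae with that spacing. You have no reason to change the brush or prepare a blend series.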